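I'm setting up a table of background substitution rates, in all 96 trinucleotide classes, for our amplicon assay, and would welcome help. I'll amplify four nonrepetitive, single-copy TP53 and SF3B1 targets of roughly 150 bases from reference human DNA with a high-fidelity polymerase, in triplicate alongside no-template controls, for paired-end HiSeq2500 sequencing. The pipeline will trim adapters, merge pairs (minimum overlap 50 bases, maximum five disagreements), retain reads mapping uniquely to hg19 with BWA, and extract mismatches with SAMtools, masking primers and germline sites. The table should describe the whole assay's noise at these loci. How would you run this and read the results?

Let's walk the DNA through the assay. Extraction and storage buffer can leave oxidised guanines, which read as G>T. Heating deaminates cytosine and methylcytosine, giving C>T, and the polymerase adds its own errors. Tubes and cleanup beads lose some molecules, while indexing and cluster formation add more copying. Merging then removes many sequencer errors but keeps changes present in both mates. All of this belongs in a table of whole-assay noise, provided we process the reference like our samples.

Could BWA shape the rates by rejecting or misplacing reads with mismatches? It would have to lose a sizeable share of them. A merged read of roughly 150 bases from a unique locus will usually carry zero or one substitution and map unambiguously. End clipping falls mostly within the masked primers. Another sensible aligner should therefore give nearly the same answer.

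We also have only roughly 400 to 450 unmasked positions across 32 strand-collapsed contexts. Most contexts should appear several times, but CpG contexts may be sparse or absent. That limits extrapolation to other loci, though it is fine for describing these. We can count the sites beforehand and mark absent contexts as unmeasured.

So we run it as planned, using the production DNA input, cycle number and quality filters, and raising the SAMtools depth cap so that reads are not discarded. For each class, we divide the mismatch count by all qualifying base calls at positions with that context, and report the number of sites alongside it. We keep per-position rates too, and give upper bounds where counts are zero. The no-template controls should yield essentially no target reads. We should expect low, uneven rates, probably highest for C>T and, if the DNA is oxidised, C>A. We can read them as the combined background of this assay at these loci.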